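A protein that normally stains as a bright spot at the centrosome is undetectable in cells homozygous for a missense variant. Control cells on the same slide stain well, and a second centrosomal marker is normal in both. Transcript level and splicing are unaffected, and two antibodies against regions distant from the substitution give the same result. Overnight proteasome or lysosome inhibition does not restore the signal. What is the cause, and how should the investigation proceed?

My best bet is that the protein is still made but cannot dock at the centrosome. Spread through the cytoplasm, it would easily fall below the detection limit of staining. Your controls argue against RNA defects, epitope loss and missing centrosomes, and the failed rescue makes degradation less likely.

First, blot whole-cell lysates from variant and control cells, made in SDS buffer, with a knockdown or knockout to identify the band. If the protein is too scarce, use immunoprecipitation or targeted mass spectrometry.

A normal band points to failed recruitment. Express tagged wild-type and variant protein at low levels, expecting only the wild type to reach the centrosome, then compare binding to known anchoring partners by co-immunoprecipitation. Blot soluble and pellet fractions too, since a shift into the pellet would suggest aggregation.

A weak or missing band points to instability, which remains possible because inhibitors can preserve a misfolded protein without restoring its localisation. Repeat the inhibition with a blot readout, checking that ubiquitin conjugates and LC3-II accumulate, and follow with a cycloheximide chase if there is enough signal. Growth at 30 °C for a day or two sometimes rescues folding variants.

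Whichever you find, correcting the variant and recovering the spot would establish causation. Compare cells at matched cell cycle stages, since many centrosomal proteins come and go.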